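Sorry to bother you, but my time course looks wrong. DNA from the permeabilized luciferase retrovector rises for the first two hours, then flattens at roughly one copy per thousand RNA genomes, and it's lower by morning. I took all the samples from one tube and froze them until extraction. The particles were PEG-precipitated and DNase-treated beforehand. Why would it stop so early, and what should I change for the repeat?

My best bet is leftover DNase digesting new DNA once the particles are permeabilized, since stalling alone wouldn't explain the overnight fall.

- Remove the DNase by pelleting intact particles through 20% sucrose. This also reduces PEG and co-precipitated nucleases. Avoid heat inactivation, which kills RT.
- If your mix lacks them, try 6.7 mM neutralized ATP and 40 µM IP6 with 3.3 mM magnesium. MLV cores can need both for efficient synthesis, at least at low dNTP levels.
- Excess permeabilizer may be exposing the DNA, so try half and a quarter as much.
- If DNA becomes stable but stays low, try 1 mM each dNTP with 5 mM magnesium.

Compare washed and unwashed particles at 0, 2, 4, 8 and 16 hours in separate tubes, with no-dNTP controls. Stop with EDTA, SDS and proteinase K before freezing. Spike a parallel reaction with unrelated DNA, whose disappearance would confirm nuclease activity. If that persists, skip PEG and pellet fresh supernatant through sucrose.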